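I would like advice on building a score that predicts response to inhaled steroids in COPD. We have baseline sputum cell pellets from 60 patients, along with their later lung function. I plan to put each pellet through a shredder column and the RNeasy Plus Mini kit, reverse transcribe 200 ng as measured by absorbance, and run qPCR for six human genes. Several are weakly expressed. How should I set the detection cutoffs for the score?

Fix the extraction before setting cutoffs. Sputum bacteria probably survive lysis and shredding, carrying DNA past the eliminator column. That DNA inflates your 200 ng, so weak transcripts may vanish through underloading. Repeated DNase treatment would degrade them.

Vortex about one million cells in Buffer RLT Plus with mixed 0.5 and 1.0 mm ceramic beads for 5 minutes. Spin at 12,000 × g for 1 minute, run the supernatant through the gDNA eliminator, and purify without DNase. Evidence is limited, so confirm clearance by universal bacterial PCR without reverse transcription, then establish your cutoffs.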